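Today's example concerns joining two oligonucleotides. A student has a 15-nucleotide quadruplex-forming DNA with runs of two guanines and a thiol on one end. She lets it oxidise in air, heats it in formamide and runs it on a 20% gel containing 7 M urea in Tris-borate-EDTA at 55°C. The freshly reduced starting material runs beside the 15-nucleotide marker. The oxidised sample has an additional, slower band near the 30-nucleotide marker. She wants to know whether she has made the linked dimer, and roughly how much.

Recall when a slow quadruplex band is ambiguous. On a cold native gel containing potassium, the DNA stays folded, and loop topology can put a two-tetrad monomer behind its unfolded strand, among multimers. Counting strands then takes evidence from solution measurements.

Now look at her conditions. The sample was heated in formamide and run through hot urea. A two-tetrad fold does not survive that treatment, so there is no loop topology left to affect migration. Mobility mainly reflects chain length, and she can read the gel in the ordinary way. A band at twice the length, appearing after a thiol has been oxidised, is the expected disulfide-linked dimer.

She should run the usual control, treating a portion with a reducing agent and checking that the upper band returns to the starting position. To estimate the yield, she takes an unsaturated image, subtracts the background and divides the upper band's intensity by the sum of both bands. Provided they stain similarly per nucleotide, that is approximately the fraction of strands that have been joined.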